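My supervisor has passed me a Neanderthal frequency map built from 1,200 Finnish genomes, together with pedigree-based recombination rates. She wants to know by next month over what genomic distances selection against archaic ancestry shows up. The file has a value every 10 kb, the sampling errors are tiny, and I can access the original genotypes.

Those small errors tempt me to read right down to tract length, around 50 kb. But they only describe sampling of people. A fragment invisible in every carrier gives me a very precise zero. With admixture this ancient and sparse, another caller would probably reproduce little of the detail at tens to hundreds of kilobases, and match well only past several megabases.

Worse, the misses should follow my predictor. Fragments stay long and detectable where recombination is scarce, which opposes the positive correlation I'm looking for. Changing the posterior threshold alone might flip my answer.

So I need more maps before anything else. I'll run two additional callers and keep posterior means plus lenient and strict calls. After gridding everything evenly and capping recombination outliers, I'll take maximal overlap Haar wavelet coefficients per chromosome. My first figure will show between-map correlation against scale, with length weighting and chromosome jackknife intervals. The second will show each map's correlation with recombination.

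I'll report selection where all versions agree and gene density doesn't explain it. Any fine-scale negative gets labeled a likely, though unproven, artifact.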